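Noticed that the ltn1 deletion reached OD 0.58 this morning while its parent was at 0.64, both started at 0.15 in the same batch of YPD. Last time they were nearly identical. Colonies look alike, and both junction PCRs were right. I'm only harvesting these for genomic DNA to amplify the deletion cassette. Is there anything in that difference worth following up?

No, there's nothing there to follow up. The parent went through about 2.1 doublings and the deletion about 1.95, and a small difference in inoculum, lag or OD reading easily covers that. Starting at 0.14 and 0.155, for example, would explain the whole gap. Cells lacking Ltn1 normally grow much like wild type in YPD, which fits your previous cultures and the colonies.

Go ahead and harvest. The difference has no bearing on the DNA, and both junction PCRs already place the cassette at the right locus. About 1 to 2 ml of either culture is enough for a quick PCR template prep, or let them grow overnight if you want a bigger pellet.

If you're amplifying the cassette to move the deletion into another strain, use a proofreading polymerase and primers 200 to 300 bp outside it, since the longer homology improves targeting. Run the parent DNA alongside, where the same primers should give the larger LTN1 product if you allow enough extension time.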